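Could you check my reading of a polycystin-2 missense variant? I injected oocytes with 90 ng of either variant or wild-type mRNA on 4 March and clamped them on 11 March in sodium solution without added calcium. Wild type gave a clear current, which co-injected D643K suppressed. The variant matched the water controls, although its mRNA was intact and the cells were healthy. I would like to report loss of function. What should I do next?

Your wild type is already conducting, seven days after a 90 ng injection. A flat polycystin-2 trace is uninformative at days 3–5, when even the normal channel can be undetectable, but your dates and positive control exclude that explanation. Go ahead with your interpretation. Repeat the comparison in oocytes from other frogs, subtract the mean current of matched water controls, and express the variant's current as a fraction of wild type. Report loss of function in oocytes, leaving open whether the defect lies in surface delivery or in channel activity.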